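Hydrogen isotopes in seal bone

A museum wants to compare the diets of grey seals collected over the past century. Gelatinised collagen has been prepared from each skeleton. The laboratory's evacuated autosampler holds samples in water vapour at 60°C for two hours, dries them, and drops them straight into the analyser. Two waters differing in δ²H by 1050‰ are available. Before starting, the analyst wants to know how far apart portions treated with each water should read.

Plan for a separation of about 60–65‰, and measure the exchangeable fraction of every specimen. Under these online conditions, only about 6% of bone collagen hydrogen exchanges, with a range of roughly 5–10%.

The familiar 17–25% would predict about 180–260‰ and make a sound run look like a failure. Those figures come mostly from offline equilibration, where re-adsorbed moisture may inflate them, although that explanation is unproven. Even halving them to allow for gentle heating overshoots the typical result.

Treat one aliquot with each water and calculate f = Δaliquots / (α × Δwaters), where Δ is the heavy-minus-light difference in δ²H. State α, the fractionation factor between exchangeable hydrogen and water, although choosing 1 or 1.08 matters little to f. Then calculate δexchangeable = α(δwater + 1000) − 1000 and δnon-exchangeable = (δtotal − f × δexchangeable) / (1 − f).

Results are mixed between laboratories, so confirm the separation on a few seals first. Do not carry the 6% expectation over to whiskers, hotter treatments or offline work.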